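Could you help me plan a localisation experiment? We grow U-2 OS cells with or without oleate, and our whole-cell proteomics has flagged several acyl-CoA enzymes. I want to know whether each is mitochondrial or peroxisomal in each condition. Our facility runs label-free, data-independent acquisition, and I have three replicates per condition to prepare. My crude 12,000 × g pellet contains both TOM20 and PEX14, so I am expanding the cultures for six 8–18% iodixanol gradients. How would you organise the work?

Before expanding, pilot finely stepped differential centrifugation. Your single spin collected both organelles, but localisation needs only reproducibly different distributions across fractions, whichever acquisition method you use.

Pelleting rate scales as diameter² × (particle density − medium density). Mitochondria are often larger than peroxisomes, which probably explains why successive spins can distinguish them clearly while an 8–18% equilibrium gradient leaves them close together. Gradients offer higher overall resolution, but need about four times the cells.

1. Lyse gently in isotonic, detergent-free sucrose with a ball-bearing homogeniser. Remove unbroken cells at 200 × g.
2. Collect nine successive pellets. A reasonable starting series is 1,000, 3,000, 5,000, 9,000, 12,000, 15,000, 30,000, 79,000 and 120,000 × g. Keep the supernatant as fraction ten.
3. Blot the pilot for TOM20 and PEX14, and proceed if their distributions differ reproducibly.
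4. Acquire each preparation's ten fractions in one block, then normalise every protein's profile to sum to one.
5. Inspect markers in each condition, including later principal components. Watch peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion, the likeliest weak pairs. Include endosomal markers, which can follow peroxisomes.
6. Using full profiles, divide the mean Euclidean distance between two marker sets by the mean distance within each set in turn. Ratios near one mean poor separation.
7. Merge unresolved classes, classify, and check cross-validated marker F1 scores before comparing your enzymes between conditions. Expect confident single locations for perhaps 35–40% of proteins.

Please don't skip the pilot. The advantage over the gradient rests on narrow evidence, and laboratories get mixed results with iodixanol. With mouse liver, for instance, pelleting followed by a denser gradient separates these organelles well, with peroxisomes banding denser. If you try a gradient too, blot it for the same markers.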